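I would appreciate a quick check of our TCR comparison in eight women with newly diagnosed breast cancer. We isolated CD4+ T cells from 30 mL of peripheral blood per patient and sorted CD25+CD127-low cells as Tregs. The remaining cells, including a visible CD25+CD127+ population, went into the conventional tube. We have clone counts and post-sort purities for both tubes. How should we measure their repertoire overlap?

Your two gates are suitable. CD25+CD127+ cells need separate handling in breast tumor tissue, where they can resemble activated Tregs and inflate overlap if counted as conventional. Your cells came from blood, where that population is mostly conventional memory or activated cells, so leave it in the conventional tube.

For each woman, convert counts to clone frequencies p and q in the two tubes and calculate Morisita–Horn similarity, 2Σpq/(Σp² + Σq²). Check very lopsided shared clones against your measured impurity, then report the result as Treg–conventional overlap.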